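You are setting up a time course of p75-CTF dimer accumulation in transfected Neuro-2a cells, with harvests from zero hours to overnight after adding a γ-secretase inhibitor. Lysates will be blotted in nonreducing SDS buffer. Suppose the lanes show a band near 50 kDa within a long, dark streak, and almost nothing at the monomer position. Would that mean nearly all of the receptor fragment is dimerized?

That pattern does not show that the cells lack monomer. When reductant is omitted, p75-CTF in cell lysates can smear and leave the monomer band faint. Switching to fully reducing buffer would sacrifice the Cys257 disulfide you want to follow, whereas 1% β-mercaptoethanol appears to take away the streaking and still leave dimer.

Try it first on the overnight lysate, where dimer has had time to build up. Prepare two tubes with equal protein, one without reductant and one at 1% after mixing. Heat them side by side and run them on a single gel, with a gap to allow for diffusion. Accept the condition if the streak fades and the 50 kDa band does not.

Measure the reductant carefully. The margin may be narrow, since 2× buffer containing 2% is also used to reduce immunoprecipitates.

Once the check passes, remake every time point with the same buffer and heating, leaving any reductant-free lanes out of the comparison. Note the final concentration in the legend, and plot the dimer-to-monomer ratios as relative changes over time.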